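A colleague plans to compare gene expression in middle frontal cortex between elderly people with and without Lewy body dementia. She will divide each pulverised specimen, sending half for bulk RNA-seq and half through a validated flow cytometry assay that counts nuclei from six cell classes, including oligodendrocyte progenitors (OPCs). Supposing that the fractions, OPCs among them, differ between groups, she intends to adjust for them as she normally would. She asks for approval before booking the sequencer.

**Review.** The combination of old cortex, bulk sequencing and an OPC covariate deserves a second look. Trouble comes when that covariate is calculated from BRETIGEA's marker genes. In aged human cortex those genes are only faintly correlated, at about 0.1, and the resulting score is a poor basis for comparing specimens. Had she proposed such a score, I would have asked her to use the other five types unless it proved equally consistent.

Her fractions, however, come from nuclei counted in the other half of the same specimen. No bulk marker score enters the calculation, so disagreement among those markers has no route into her covariates. There is also nothing to gain from resampling marker lists that she will never use.

Removing OPCs would be a mistake here. If their counted fraction differs between groups, genes they express strongly could look disease-regulated merely because the number of cells has changed.

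I approve the plan as written. She should fit her normal model, with the measured OPC fraction in it.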